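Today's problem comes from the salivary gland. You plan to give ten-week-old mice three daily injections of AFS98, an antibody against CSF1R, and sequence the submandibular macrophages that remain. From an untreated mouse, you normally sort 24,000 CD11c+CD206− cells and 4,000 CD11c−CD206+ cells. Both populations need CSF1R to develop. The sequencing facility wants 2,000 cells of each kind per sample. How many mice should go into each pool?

Count each subset in a few treated and isotype mice, on your exact regimen, before you commit to a number. Developmental dependence does not tell you whether an established cell survives three days of blockade.

Expect the CD11c+ cells to fall sharply. For CD206+ cells, labs disagree. They can be relatively spared with 0.75 to 1.4 mg in total intravenously, or markedly reduced with 3 mg intraperitoneally. Sex, timing and gating differ too, and the cause is untested.

While you wait for counts, budget on keeping only 5 to 20 percent of each. With a safety factor of 1.5, your target is 3,000 cells. At 10 percent retention, a mouse supplies 2,400 CD11c+ and 400 CD206+ cells. Divide the target by each, round up, and take the larger answer, which is eight mice. Were CD206+ retention 80 percent, two mice would do, and the CD11c+ cells would be limiting.

Record cells per gland, since percentages rise when neighbors vanish. Finally, stain sections for IBA1 and CD163, because poor extraction can resemble depletion.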